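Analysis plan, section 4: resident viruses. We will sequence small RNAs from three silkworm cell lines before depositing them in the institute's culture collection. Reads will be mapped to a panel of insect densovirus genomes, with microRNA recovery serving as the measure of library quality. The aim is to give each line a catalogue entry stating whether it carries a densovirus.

The natural first move is to enter every line without viral reads as clean. We will not do so, because a stock of mosquito Mos55 cells can be densovirus-positive by RT-PCR while yielding no detectable densoviral small RNAs. That is known for mosquito cells, and we take it as a reason to check our silkworm lines. Good microRNA recovery will establish only that a library worked.

RNA from each line will be divided into untreated, DNase I-treated and RNase A-treated portions. From random-primed cDNA we will amplify two regions of each target virus and a host ribosomal protein gene, alongside a known positive, a no-template reaction and reactions lacking reverse transcriptase. The two viral regions must agree. Product that withstands DNase and needs reverse transcriptase will be scored as transcript, and product that withstands RNase as DNA.

Infection and small RNA response will have separate catalogue fields. A line without reads will remain "undetermined" until tested. We will list confirmed positives as infected, and enter "virus not detected" only after a negative RT-PCR with working controls.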